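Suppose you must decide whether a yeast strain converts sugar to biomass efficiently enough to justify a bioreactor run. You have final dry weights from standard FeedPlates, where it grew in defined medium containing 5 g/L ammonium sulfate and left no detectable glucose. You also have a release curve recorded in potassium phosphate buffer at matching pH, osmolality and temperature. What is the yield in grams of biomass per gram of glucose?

Fix the denominator first. At this ammonium level, standard plates deliver about half the measurable glucose that they deliver into your buffer. That curve would therefore halve your calculated yield, and you might discard a good strain.

Record a new curve in the same plate type using cell-free culture medium, with triplicate wells corrected for evaporation. Fit glucose mass = rate × time + intercept, and divide biomass gained by the glucose supplied at harvest. Report yield on assayable glucose, because ammonia may convert some sugar into products whose usability by cells is unknown.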